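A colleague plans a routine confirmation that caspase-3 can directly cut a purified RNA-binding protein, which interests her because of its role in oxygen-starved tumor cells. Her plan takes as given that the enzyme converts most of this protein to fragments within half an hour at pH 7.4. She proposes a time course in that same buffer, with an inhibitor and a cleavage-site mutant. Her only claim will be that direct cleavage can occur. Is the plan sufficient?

A cleavage assay reports what an enzyme does at the pH of the reaction, so a weak band in one buffer can conceal a direct substrate. Caspase-8 and gasdermin E are the known example, with poor cutting in standard buffer and markedly better cutting at pH 6.5. That is a reason to try lower pH when another pair cleaves weakly and the cells of interest acidify.

Oxygen-starved cells may well acidify, but here most of the substrate is already cut at pH 7.4, and the question is only whether direct cutting is possible. Neither faster nor slower cleavage in acid could change that answer. Her effort belongs in the controls that tie the fragments to the caspase.

1. She should prepare her usual buffer. A suitable recipe is 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT, set to pH 7.4 at 37 °C.
2. She should incubate the substrate with and without enzyme, for which 2 µM substrate and 100 nM caspase are conventional amounts. The tube without enzyme will expose any breakdown arising from the substrate preparation itself.
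3. She should withdraw samples at 0, 30 and 120 minutes and stop each by heating it in SDS sample buffer.
4. She should run the inhibitor and mutant reactions in the same buffer. Each should abolish the fragments, the first showing that caspase activity is required and the second that the proposed site is required.
5. She should load everything on one gel and calculate the fraction cleaved in each lane.

Showing that caspase-3 is responsible inside tumor cells would require depleting the candidate proteases separately, but she is making no such claim.

The plan should go ahead as written, with no acidic series. With those controls behaving as expected, she should conclude that caspase-3 directly cleaves the purified protein at pH 7.4.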